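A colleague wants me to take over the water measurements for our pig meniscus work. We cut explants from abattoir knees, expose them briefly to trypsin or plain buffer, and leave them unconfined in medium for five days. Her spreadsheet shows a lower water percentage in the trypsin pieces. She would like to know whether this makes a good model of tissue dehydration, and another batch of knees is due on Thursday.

What would convince me that these pieces lost water? I would need to know where they started, and the spreadsheet only shows where they ended. Cultured intervertebral discs offer a warning: the control outer annulus can become wetter than fresh tissue, so papain-treated discs seem dehydrated while staying close to native. Cut meniscus lying in medium might do something similar.

That is only an analogy. Even in discs the evidence is slight and labs have had mixed results. Thursday's knees will therefore go to a pilot of fresh versus buffer-cultured pieces, which will show whether ours swell and how many pigs I need.

For the main run, the essential addition is a day 0 group from every pig. I'll allocate pieces at random to day 0, buffer or trypsin, keeping inner and outer zones apart. Before seeing data, I'll decide how small a difference counts as a match. Every piece gets the same timed rinse, since washing can add water. Day 0 pieces get sampled at dissection, and the cultured groups get harvested together.

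I'll put about 50 mg from each piece straight on the balance, freeze-dry it until its mass stops changing, and compute water (%) = 100 × (wet − dry)/wet. In each zone I want buffer minus fresh, trypsin minus fresh, and trypsin minus buffer, with pig in the model and intervals corrected for multiple comparisons.

We have evidence of dehydration only if trypsin falls below fresh. If buffer also rises, I'll split the gap into those two parts. If buffer rises and the whole trypsin-minus-fresh interval sits within my margin, the treated pieces simply lacked the swelling, which does not show that trypsin protected them.

Finally, I'll assay glycosaminoglycan in the dried pieces and medium, since water content is a poor guide to whether the enzyme worked.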